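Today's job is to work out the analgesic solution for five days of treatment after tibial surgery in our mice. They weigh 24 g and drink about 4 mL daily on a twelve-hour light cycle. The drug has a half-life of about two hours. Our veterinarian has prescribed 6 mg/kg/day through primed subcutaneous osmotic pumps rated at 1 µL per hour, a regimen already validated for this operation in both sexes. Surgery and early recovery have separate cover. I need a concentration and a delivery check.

A two-hour half-life makes me ask whether there is any long stretch when no drug goes in. If this were going into the water bottle, there would be, because mice drink mostly at night. Twelve hours without intake would leave 0.5^(12 ÷ 2), or under 2%. That is why meloxicam in water can meet its daily target and still fall below estimated therapeutic levels by afternoon.

These mice have pumps, which run at the same rate day and night. Their drinking has no bearing on delivery, so I can work from the daily dose in the ordinary way.

Each mouse needs 6 mg/kg/day × 0.024 kg = 0.144 mg/day. The pump delivers 0.024 mL/day, so the concentration is 0.144 ÷ 0.024 = 6 mg/mL. I will confirm the flow rate on the lot sheet, fill and prime the pumps aseptically, and measure the residual volume at removal. The regimen is already validated, so our routine weight, wound and pain checks are all I need to add.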